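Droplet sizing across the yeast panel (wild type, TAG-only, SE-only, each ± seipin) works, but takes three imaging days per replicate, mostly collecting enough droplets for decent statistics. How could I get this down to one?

I'd put more cells in each field and automate acquisition, so that all six strains fit in one session.

- Coat a glass-bottomed multiwell plate with concanavalin A at about 1 mg/ml. Settle concentrated cells for 10 minutes and rinse to leave a dense monolayer, aiming for 100 or more cells per field.
- Use saved positions and hardware autofocus, with the widest field that keeps your current pixel size. Limit stacks to the cell depth, with one fluorescence channel and a single brightfield image.
- Subsample your existing data to see where the median diameter and the fraction of supersized droplets stabilise. Around 200 cells per strain is often enough, and further biological replicates then help more than further droplets. The SE-only and seipin deletion strains may need more fields.
- If the SE-only pair takes most of the time and you grow at 30 °C, try 24 hours at 37 °C. These cells then store more steryl ester, giving more droplets per field and a clearer seipin defect. Heat also alters membrane lipids, so check viability, grow all six strains alike and don't pool with 30 °C replicates.
- Segment in batch afterwards, using Cellpose for cell outlines and one fixed method for droplets.

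At ten fields per strain and two minutes per stack, acquisition takes about two hours. If scanning is still limiting, use a spinning disc or a fast scan mode, first checking on one sample that the measured sizes agree.

Droplets change with growth phase, so stagger the cultures or fix them together in 4% methanol-free formaldehyde for 15 minutes. If you fix, compare against live cells once, including a seipin mutant, and stain just before imaging.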